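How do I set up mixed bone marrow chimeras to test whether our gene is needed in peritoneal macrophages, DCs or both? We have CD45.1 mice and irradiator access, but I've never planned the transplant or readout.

I'd transplant a 50:50 mix of CD45.2 knockout and CD45.1 wild-type marrow, alongside a control group given CD45.2 wild-type littermate and CD45.1 marrow. Both genotypes then share an environment, so a selective loss of knockout cells shows a cell-intrinsic requirement. Use CD45.1/CD45.2 F1 hosts if you can breed them. CD45.1 hosts work, but surviving host cells will look like your competitor.

With animal approval in place, use six to eight sex-matched recipients per group, aged 8 to 12 weeks. For B6 mice, two doses of 5 to 5.5 Gy, three to four hours apart, is typical, but use your facility's validated dose. Inject 5 million total marrow cells intravenously in 100 to 200 µl PBS within 24 hours. Check the mix by flow first, because counting errors easily skew it. Provide wet food and antibiotic water per local practice, and weigh the mice regularly for three weeks.

Bleed at six to eight weeks and harvest at about twelve, taking lavage, blood, spleen and marrow. Stain for both CD45 alleles, and exclude dead cells, lymphocytes and granulocytes from the macrophage and DC gates. Separate large macrophages (F4/80-high, split by Tim4), small macrophages (F4/80-low MHCII+ CD115+ CD226+) and DCs (CD11c+ MHCII+ CD115-negative CD64-negative, split by XCR1 and SIRPα).

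F4/80-low MHCII+ cells with both CD115 and CD11c are a mixture, so counting them all as macrophages could make a DC defect look shared. Fix, permeabilize and split them by intracellular RELMα against a fluorescence-minus-one control: positives are macrophages and Ly6C-negative negatives are probably DCs. This applies to resting mice and may not be pure, so check that your conclusion also holds with the double positives left out.

For each mouse, divide each population's CD45.2 to CD45.1 ratio by that of blood monocytes for macrophages, or marrow DC precursors for DCs, then compare log ratios between groups. A drop in one lineage or both answers your question, while equal depletion everywhere points to a progenitor or engraftment defect. Normal ratios don't exclude a functional defect.

The main catch is that irradiation replaces embryo-derived large macrophages with monocyte-derived ones, many of which remain Tim4-negative. If the original residents are your interest, use a conditional knockout, such as Lyz2-Cre compared with Zbtb46-Cre for DCs, bearing in mind that Lyz2-Cre also hits monocytes and neutrophils.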